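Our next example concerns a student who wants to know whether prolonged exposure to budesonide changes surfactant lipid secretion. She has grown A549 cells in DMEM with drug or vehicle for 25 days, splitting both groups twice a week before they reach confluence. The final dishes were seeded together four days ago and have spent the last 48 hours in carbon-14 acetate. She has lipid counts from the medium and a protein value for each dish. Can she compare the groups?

Yes, she can. Twenty-five days would worry us if the cells had spent them in one dish. Left unpassaged, A549 cells secrete best at around a week, then lose phosphatidylglycerol synthesis and begin dying, probably from crowding. But remember that she split hers twice weekly. The exposure is long, while the monolayers themselves are only four days old. So she does the ordinary calculation, multiplying lipid counts per millilitre by medium volume and dividing by cell protein. With her routine viability check in hand, she compares drug against vehicle.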